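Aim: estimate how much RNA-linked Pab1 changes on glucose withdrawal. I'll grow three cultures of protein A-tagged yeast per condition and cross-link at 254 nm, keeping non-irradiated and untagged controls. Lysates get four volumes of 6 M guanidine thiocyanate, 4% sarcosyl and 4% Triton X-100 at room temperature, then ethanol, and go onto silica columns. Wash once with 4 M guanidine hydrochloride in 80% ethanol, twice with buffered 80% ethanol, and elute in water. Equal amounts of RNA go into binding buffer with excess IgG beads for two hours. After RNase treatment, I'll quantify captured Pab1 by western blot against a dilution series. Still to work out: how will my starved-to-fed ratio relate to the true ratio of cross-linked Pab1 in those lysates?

Suppose we got the wrong ratio with clean controls, and work backwards. The non-irradiated sample reveals free Pab1 carried through the silica, and the untagged sample reveals nonspecific signal. Neither shows whether real complexes were lost.

One place to lose them is IgG capture, since guanidine, detergent and ethanol will unfold the tag. But protein A consists of small helical domains without disulfides, and they refold readily. The washes remove the denaturants, and the attached RNA helps keep the protein soluble in water. We then allow two hours with excess beads. Pab1 itself needn't refold, because its link to RNA is covalent. Even partial capture would cancel unless it differed between conditions. Turning a true ratio of 1 into 0.5 would require twofold poorer recovery from starved samples, which is unlikely with identical tags in the same buffer. Blotting RNase-treated input and unbound fractions would check this.

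One step earlier, could starvation put Pab1 into granules that we lose? The concentrated guanidine thiocyanate and detergents should dissolve those assemblies, and the silica then binds through RNA in both conditions. Granules would matter mainly if we spun them out beforehand, so we should add denaturant before any hard clarification.

Finally, equal RNA loading makes our denominator mostly ribosomal RNA. This changes little during a brief withdrawal, although prolonged starvation could lower it enough to separate a per-RNA result from a per-cell one. Recording RNA yields lets us convert between them.

We should therefore expect the measured starved-to-fed ratio to track the true ratio of cross-linked Pab1 per unit RNA, within western blot precision and provided the bands fall within the dilution series. If the true amount halves, we should read about 0.5, even though absolute recovery is incomplete.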